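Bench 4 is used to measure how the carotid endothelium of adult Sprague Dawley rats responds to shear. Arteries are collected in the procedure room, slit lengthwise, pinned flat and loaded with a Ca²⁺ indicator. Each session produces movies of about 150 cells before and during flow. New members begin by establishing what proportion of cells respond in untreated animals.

1. **Book CO₂ euthanasia.** Use the approved rising fill and confirm death by femoral exsanguination. Pentobarbital also spares the neck, but Pentoject can wipe out nearly all flow signalling, even in washed tissue.
2. **Clear any barbiturate before use.** Compare its flow responses with CO₂ in a few rats whenever the product changes. This includes Euthatal, which seems not to interfere, because evidence on brands is thin.
3. **Log the method and all drugs.** Include brand, manufacturer, batch and excipients, since dose alone does not predict suppression.
4. **Prepare fresh saline with 5 mM glucose and 2 mM pyruvate.** Peaks are roughly a quarter smaller without pyruvate.
5. **Run agonist-free flow at 2–2.5 dyn/cm².** Shear equals 6ηQ/(wh²), for viscosity η (poise), flow Q (cm³/s), width w and fluid gap h (cm). Virtually all cells should respond, repeatably every 20 minutes.
6. **Score 100 nM acetylcholine separately and report both percentages.** Silenced arteries still pass this test. Double failure suggests damage or poor loading. If flow alone fails, inspect the perfusion and drug log.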